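Dear student,

Glancing at a two-photon image of living skin, you might take the bright mast cells for the whole population. But those whose fluorescence decays slowly are much dimmer, for reasons nobody knows. Choosing by brightness can undercount that group and misrepresent the mixture. Any criterion fitted to the obvious specimens risks changing the overall picture in this way. Keep that in mind as we turn to your project.

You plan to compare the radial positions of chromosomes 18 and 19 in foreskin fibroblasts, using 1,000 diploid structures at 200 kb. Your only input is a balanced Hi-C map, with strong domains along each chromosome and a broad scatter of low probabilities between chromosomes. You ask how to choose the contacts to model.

Choosing by strength would again sacrifice an entire faint population. The domains are your bright cells, and the scatter is your dim ones. The consequence goes beyond a miscount, however, because those many rare contacts together hold chromosomes in place. Without them you could misjudge how much deeper one chromosome lies than the other.

Keep interchromosomal contacts down to about 0.002, although that means only two structures apiece. Even the generous-looking 0.008 loses contacts needed for correct radial positions. Fit the frequent ones first and bring in rarer ones by stages, without stopping merely because violations are low. Since the figure comes from idealized contacts, finish by checking both chromosomes against imaging.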